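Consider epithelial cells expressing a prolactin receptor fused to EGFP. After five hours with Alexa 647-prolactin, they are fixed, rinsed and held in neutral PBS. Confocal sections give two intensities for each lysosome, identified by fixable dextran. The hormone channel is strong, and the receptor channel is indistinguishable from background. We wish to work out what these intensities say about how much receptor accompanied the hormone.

Start with what produces the green signal. After background subtraction, G = k × N × f, where k describes the imaging settings, N counts intact tags, and f is their fluorescent fraction. For EGFP, f ≈ 1/(1 + 10^(6 − pH)). This gives 0.03 at pH 4.5, 0.09 at pH 5 and 0.96 at pH 7.4. Alexa 647 suffers no comparable loss.

A small G therefore implies a small N only if f is high. The relevant pH is that surrounding the tag, and fixation followed by a neutral bath does not establish that it has risen. GFP can stay hidden under exactly those conditions.

The procedure follows: give buffer access while holding everything else constant. Expose one of two fixed dishes to 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image both in neutral buffer with the same k, selecting compartments by dextran in each so that N is comparable.

Since detergent creates no tags, an increase in G reveals tags already present. An unchanged, absent signal leaves both non-arrival and digestion open, to be examined with receptor staining and protease inhibitors.

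This derivation assumes residual acidity, which remains unproven. Unmasking itself rests on slight evidence, so the untreated dish is essential.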